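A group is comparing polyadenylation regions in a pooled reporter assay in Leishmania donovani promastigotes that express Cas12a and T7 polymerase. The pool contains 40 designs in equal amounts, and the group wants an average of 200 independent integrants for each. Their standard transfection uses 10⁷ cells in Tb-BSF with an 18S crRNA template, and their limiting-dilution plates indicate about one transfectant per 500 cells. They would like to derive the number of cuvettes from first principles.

Start by comparing the founders required with the founders that one pulse supplies. Each input cell has a small probability, p, of surviving and integrating a donor. A cuvette of N cells therefore yields about Np independent transfectants. Later growth copies these founders but adds no new integration events.

With V equally abundant designs and k cuvettes, each design receives an average of kNp ÷ V founders. Setting this equal to the desired coverage, C, gives k = VC ÷ (Np).

When VC reaches millions, routine Tb-BSF pulses push k into the hundreds. The remedy then is to keep cutting with Cas12a, raise p with the Lonza Basic Parasite Nucleofector kit, and raise N to 10⁸.

Here there are only 40 designs, so VC is 8,000. Meanwhile, Np is 10⁷ ÷ 500, or 20,000, which makes k equal to 0.4. A single standard cuvette should provide about 500 founders per design, comfortably above the target. The group should transfect in Tb-BSF as planned, carry more than 8,000 viable transfectants at each split, and check representation by sequencing.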